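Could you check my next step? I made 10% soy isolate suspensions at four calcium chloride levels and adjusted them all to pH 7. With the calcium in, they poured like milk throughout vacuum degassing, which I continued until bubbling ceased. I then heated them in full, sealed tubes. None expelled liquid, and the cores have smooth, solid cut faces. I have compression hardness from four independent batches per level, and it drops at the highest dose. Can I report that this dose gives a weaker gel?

Go ahead and compare hardness across calcium levels, using the batch as your unit of replication. Average the cores within each batch, plot those means against dose, and run a one-way analysis of variance if the spreads are similar. Report the differences with confidence intervals adjusted for multiple comparisons. If the interval for the drop excludes zero, you can say that the highest dose gives a weaker gel under your conditions.

Hardness can mislead when calcium turns a suspension into a weak gel before the air has been removed. Bubbles then stay put, merge during heating, and leave voids that make cores fail early. Your suspensions already contained their calcium and were still fluid throughout thorough degassing, so the air could escape. The solid cut faces agree with that, and there is no reason to add experiments on trapped air.

State the core dimensions, compression strain, speed and test temperature. A weaker network is a reasonable reading, although compression alone will not tell you which molecular interactions changed.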